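Normal checks at the start and end of a mouse imaging experiment might suggest that the indicator was harmless. However, slow calcium indicators expressed strongly in the dentate gyrus raise neuronal excitability, possibly through calcium buffering, and can cause seizures that emerge and subside between those checks.

Reassuring controls also mislead in protein work. A proteasome inhibitor keeps the enzyme HMG CoA reductase from being degraded and improves recovery of one binding partner, while recovery of another can fall, for reasons still unproven. Both tools deliver a good signal from a system that they have quietly altered.

Exercise.

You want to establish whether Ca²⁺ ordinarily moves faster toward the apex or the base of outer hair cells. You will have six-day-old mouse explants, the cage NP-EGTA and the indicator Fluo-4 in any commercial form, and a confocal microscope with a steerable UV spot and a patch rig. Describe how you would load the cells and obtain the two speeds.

Solution. The probes must bind the very ion whose movement is wanted, so ask how their delivery could change that movement. A whole-cell pipette offers known concentrations and a steady voltage, which reassure much as the normal checks and the well-recovered enzyme do. Meanwhile, it strips out native buffers and replenishes a chelator, probably drawing down signals that approach it. With a basal pipette, spread can be up to threefold too slow, and you could wrongly conclude that it favours the apex.

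Load by AM ester and keep the cells unpatched. Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM to 20 µM each in DMEM containing 250 µM sulfinpyrazone. After 40 minutes at 37°C, rinse three times in L-15 and image immediately at room temperature. Flash one end with a 5 µm spot, starting near 5 ms. Take speed as the slope of distance against half-rise time, and compare the two directions using responses of similar size from the same loading batch.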